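To learn whether a protein must form droplets to work, biologists build a version that cannot. Removing the aromatic residues from floppy stretches of TDP43 abolishes droplets and damages RNA splicing. Yet two of those residues aid splicing independently, and a narrower edit largely spares it.

Likewise, a mutation meant to stop a yeast replication complex from splitting ATP also loosens its hold on DNA in demanding conditions. In both cases, one alteration breaks two things, and the intended target takes all the blame.

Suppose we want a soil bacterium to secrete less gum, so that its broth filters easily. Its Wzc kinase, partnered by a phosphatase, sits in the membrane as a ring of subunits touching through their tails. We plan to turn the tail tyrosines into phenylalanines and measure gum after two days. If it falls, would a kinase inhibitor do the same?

Like those aromatic residues, the tyrosines probably have another job: their hydroxyl groups fasten adjacent subunits. Adding phosphate can undo that fastening, and so can substituting phenylalanine. The mutant may thus impersonate a phosphorylated kinase, in which case an inhibitor could thicken the broth.

The direction varies among bacteria and must be measured with the tail untouched. Disable catalysis by changing the Walker A lysine to alanine, delete the phosphatase in another strain, and combine the changes in a third. Check kinase and phosphotyrosine levels by blotting. An inhibitor looks promising if the disabled kinase lowers gum, the deletion raises it, and the combination behaves like the disabled kinase.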